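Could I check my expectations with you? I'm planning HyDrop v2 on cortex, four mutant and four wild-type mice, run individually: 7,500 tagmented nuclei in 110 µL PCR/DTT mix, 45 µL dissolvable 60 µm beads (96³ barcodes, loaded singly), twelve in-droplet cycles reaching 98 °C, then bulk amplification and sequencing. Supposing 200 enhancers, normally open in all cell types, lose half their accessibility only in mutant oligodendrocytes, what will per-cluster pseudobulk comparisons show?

The first thing I notice is the barcode space relative to the bead count. A 60 µm bead is about 110 pL, so 45 µL of packed beads is roughly 300,000, drawn from 884,736 barcodes. Plenty of beads will share a barcode, but that only merges cells when both droplets contain a nucleus. With 7,500 nuclei per run, that affects under 1% of them, and perhaps another 2–3% will share a droplet.

Could that mixing hide your effect, given that these enhancers stay open in every other cell type? Even if 5% of the oligodendrocyte cluster's fragments came from other cells, a true ratio of 0.50 would only become about 0.53. The mice are run separately, so collisions can't mix genotypes either. I wouldn't change the loading.

That leaves counting depth to set how clearly you see it. If you recover about half the nuclei and 10–20% are oligodendrocytes, you'll have roughly 400–750 per mouse. An enhancer detected in 5% of those gives about 20–40 fragments per wild-type animal and half that per mutant. Across four mice each, that is a visible difference, though borderline for a single peak after genome-wide correction. Across 200 enhancers together, the shift should be very clear. They also hold too few of the total reads to disturb normalization or clustering.

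So expect mutant and wild-type oligodendrocytes to cluster together, with those enhancers centred near a log2 fold change of −1 in that cluster and near zero in neurons, astrocytes and microglia. Sum counts per mouse within each cluster and test four against four. The better-covered enhancers should reach significance individually, while weaker ones will mostly trend downward without passing the threshold.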